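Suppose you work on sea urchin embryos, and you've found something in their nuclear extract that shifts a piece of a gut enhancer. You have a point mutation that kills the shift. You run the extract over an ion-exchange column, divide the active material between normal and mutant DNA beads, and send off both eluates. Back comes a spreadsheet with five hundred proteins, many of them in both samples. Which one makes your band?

If you hurry, you'll strike out everything in the mutant column and announce the best survivor, and you may well name a bystander. Real factors stick a little to mutant DNA, so you could have just struck out your answer. Leave the shared proteins in, though, and it's lost in the crowd.

So go back to the bench. Collect embryos at their most active stage, and keep that column step, because excess nonspecific binders can block capture. Match the salt to your gel shift and titrate in poly(dI-dC). Try 15 micrograms per milliliter, or less for cleaner material. Make two lots of each bead type, equally loaded with DNA, and divide your material evenly.

Now here is the part to write down. Your experimental half sees mutant beads first, and its supernatant goes onto fresh wild-type beads. Your control sees wild-type first, and its supernatant goes onto fresh mutant beads. Allow about an hour in the cold each time. What have you gained? Both halves leave sticky proteins behind, and the control leaves the factor behind too. There's hardly any left to contaminate your control eluate.

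This rests on slim evidence, so run gel shifts as you go. The first wild-type beads should remove most of the activity. If they don't, add beads or repeat that round on both sides. The first mutant beads should leave it in solution. If they take much of it, or it can't last through two incubations, you need another method.

Wash the second beads identically and step up the salt, to one molar KCl if necessary. Only the wild-type eluate should be active. Send that fraction with its matching control, expect some background, and rank by spectra and distinct peptides.

Finally, translate your favorites in vitro and try them alone and together, because a lone subunit may do nothing. You want the same band, the same competition, and antibodies that supershift the native complex.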